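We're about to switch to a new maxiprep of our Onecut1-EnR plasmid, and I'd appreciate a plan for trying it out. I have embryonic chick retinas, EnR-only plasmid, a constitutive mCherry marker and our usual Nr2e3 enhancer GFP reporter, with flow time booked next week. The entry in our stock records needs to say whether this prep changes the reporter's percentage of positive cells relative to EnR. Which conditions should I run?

Run the new prep against EnR alone with your Nr2e3 reporter, and compare the two directly. Those conditions answer your question.

Extra enhancers are needed when someone wants to say that an increase is specific to one cell type's program. In chick retina the fusion raises several reporters about 2- to 4-fold, including the unrelated bipolar Chx10 enhancer, so that claim requires unrelated references under both effectors. Your stock record asks only whether the prep changes this reporter. A difference from EnR shows that, whatever lies behind it.

Here is the procedure.

1. Prepare two DNA mixes with identical amounts of reporter and mCherry plasmid. Add the new fusion prep to one and a matching amount of EnR plasmid to the other, keeping total DNA and volume equal.

2. Electroporate several retinas per mix in one session, using embryos of the same stage. Alternate between mixes so that handling order doesn't favor either. Keep some unelectroporated tissue and single-color samples for setting up the cytometer.

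3. Culture for three days, then dissociate each retina separately. The retina is your unit of replication.

4. Gate on single mCherry-positive cells and record the percentage expressing GFP, with the same gates for both groups. Collect enough events to get a solid count in the EnR samples, since a denominator close to zero makes the fold change jump around.

5. Divide the mean percentage with the fusion by the mean with EnR, and calculate a confidence interval from the replicate retinas. The Nr2e3 enhancer known to respond to this fusion rises roughly tenfold or more, so if that is the one you use, expect an obvious difference.

6. If the reporter clearly rises, enter the fold change in the stock record and start using the prep. If it doesn't, check the plasmid's identity and concentration and repeat the test before switching.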